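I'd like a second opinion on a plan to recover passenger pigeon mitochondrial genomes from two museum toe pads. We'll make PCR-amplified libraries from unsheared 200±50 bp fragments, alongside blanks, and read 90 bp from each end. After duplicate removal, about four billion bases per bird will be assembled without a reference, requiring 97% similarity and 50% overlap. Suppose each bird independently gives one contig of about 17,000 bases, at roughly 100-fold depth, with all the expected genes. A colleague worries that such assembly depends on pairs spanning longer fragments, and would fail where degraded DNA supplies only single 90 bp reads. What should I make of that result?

I'll start with what the assembler needs. A 50% overlap is 45 bases, and 100-fold depth means about 19,000 reads across 17,000 bases, or roughly one starting at every position. Neighbouring reads therefore overlap almost entirely, even without pairing. The 97% threshold tolerates one or two mismatches per overlap, so losing some damaged reads should leave plenty.

Where would pairs matter? They help across repeats longer than a read, which in a bird mitogenome chiefly means the control region. A tandem array could collapse there, changing the length locally without undermining the genes.

Could I be looking at a nuclear copy instead? Four billion bases gives only about threefold coverage of a bird's nuclear genome, so 100-fold depth strongly favours mitochondrial DNA.

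I would accept these as essentially complete mitochondrial genomes, assuming clean blanks and the expected pigeon affinity. Your colleague's concern would matter for a repetitive nuclear genome, but single 90 bp reads suffice here, and two independent full-length contigs show that the assembly worked. I would check the circular join and control-region depth, and report any repeat copy number as uncertain.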